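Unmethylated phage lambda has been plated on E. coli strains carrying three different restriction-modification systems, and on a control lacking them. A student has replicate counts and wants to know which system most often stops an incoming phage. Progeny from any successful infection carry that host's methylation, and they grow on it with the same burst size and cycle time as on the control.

Start with N particles capable of forming plaques on the control. Let p be the probability that one survives its first encounter with the defense, and q the probability that its descendants go on to make a visible plaque. The expected count on the defended lawn is Npq, so the ratio of defended to control titers is pq.

That ratio understates protection when a defense trims the yield of every cycle. Both p and q can then stay near one although far fewer phage are made, and multiplication must be measured in liquid to expose the loss.

In this experiment, the descendants are methylated and grow normally. The defense acts only at the first encounter, q is effectively one, and the expression reduces to:

p = titer on defended lawn / titer on control lawn.

Ordinary efficiency of plating therefore estimates just what the student wants. Calculate it for each replicate, average the log10 values, and report their uncertainty. The system with the lowest p stops incoming lambda most often.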